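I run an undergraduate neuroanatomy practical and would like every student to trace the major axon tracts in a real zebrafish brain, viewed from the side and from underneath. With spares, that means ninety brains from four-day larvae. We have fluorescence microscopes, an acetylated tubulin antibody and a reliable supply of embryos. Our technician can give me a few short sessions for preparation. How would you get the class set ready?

Let an enzyme do the separating. Dissecting ninety paraformaldehyde-fixed larvae would occupy your technician for a full day, but larvae fixed in trichloroacetic acid (TCA) shed their brains after a short collagenase treatment.

In the first session, anesthetize the fish and leave them overnight at 4°C in 2% TCA. Make this in PBST, which is phosphate-buffered saline supplemented with 1% Triton X-100.

In the second, wash them and rock them in collagenase at 1 mg/mL in plain buffered saline. Watch for crumbling over 10–20 minutes, and stop promptly with several PBST washes, going no longer than 20 minutes. Swirl them gently in a dish and collect the brains. Block, then give overnight incubations at 4°C in primary antibody at 1:1,000 and secondary at 1:500, washing between them.

Practice on one small batch, because there is no established recovery rate. Your count of brains with continuous tracts will tell you how many larvae to raise. Base the worksheet on fluorescence, since TCA leaves bright-field landmarks indistinct, and test any new antibody against paraformaldehyde-fixed tissue.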